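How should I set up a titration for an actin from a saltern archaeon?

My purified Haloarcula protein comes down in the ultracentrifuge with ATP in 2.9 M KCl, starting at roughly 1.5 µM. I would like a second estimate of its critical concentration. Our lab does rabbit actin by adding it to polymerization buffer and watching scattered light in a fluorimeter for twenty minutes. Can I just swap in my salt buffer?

You may get a flat trace. A halophilic actin can pellet perfectly well and give no detectable scattering, even after hours, until a crowder is added. Crowding probably collects short or unstable filaments into brighter bundles, though that explanation is untested.

Try your top concentration with and without 17.6% PEG 8000, using 3 mM MgATP and matching ADP and protein-free tubes. Watch for KCl crystals, since PEG lowers salt solubility. Tune the PEG until ATP stands out and ADP remains near background. The recipe rests on a single protein, so drop the PEG if yours scatters well without it.

Next, incubate roughly 0.2 to 6 µM protein, with several points under 1.5 µM, for three hours at 37 °C. Read at 90° and 315 nm, and recheck a few tubes later for a plateau. Subtract PEG blanks and fit I = b + m·max(0, C − Cc), with total protein C, baseline b and slope m.

The breakpoint Cc should land near your PEG-free pelleting value, but crowding can move it, so quote both as apparent.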